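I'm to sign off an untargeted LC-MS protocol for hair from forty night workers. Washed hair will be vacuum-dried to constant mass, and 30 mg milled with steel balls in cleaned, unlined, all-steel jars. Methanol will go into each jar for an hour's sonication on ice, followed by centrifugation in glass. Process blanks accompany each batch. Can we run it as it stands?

The obvious worry is that hidden water will distort the weights, but drying to constant mass covers that.

What catches my eye is solvent entering the very chamber where the grinding happened. A scuffed wall can contaminate an extract if it contains something the solvent can dissolve. Plastic tubes do: once beads have scratched them, methanol extracts compounds that raise the background and can suppress analytes, so the powder needs moving and weighing first.

Our jars are steel throughout, with no liner. The balls have no plastic to scratch, and a dry transfer would cost powder without avoiding that source. I'll approve the protocol, extract in the jars, apply the usual blank filter and normalize to the hair mass loaded.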